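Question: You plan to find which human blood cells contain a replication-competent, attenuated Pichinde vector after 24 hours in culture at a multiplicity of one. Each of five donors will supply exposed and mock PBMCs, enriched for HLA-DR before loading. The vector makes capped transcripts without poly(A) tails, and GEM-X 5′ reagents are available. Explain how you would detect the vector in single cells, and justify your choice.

Model answer: Differences between donors need not confound the comparison, because each supplies both conditions. The real decision concerns a molecule that falls outside an assay's advertised range. Methods that select by base pairing favour their intended targets without necessarily excluding others, so what they miss has to be established by looking. A molecule that is recovered will also go uncounted if the software has no entry for it.

The kit primes with oligo-dT, and a tailless transcript seems beyond its reach. Reasoning from that alone would badly underestimate the signal and lead to an unnecessary redesign. A human-only alignment would then conceal the error by reporting no vector genes.

Although it cannot be deduced from the kit's design, unmodified oligo-dT readily captures Pichinde vector RNA, possibly by priming within the transcript. Under these conditions, about a third of monocytes score positive, against around one percent of B cells.

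I would therefore keep the supplied primer and sequence at least 30,000 reads per cell. I would append the coding sequences of NP, GP, L, Z and the transgene to the human reference as annotated genes, and align mocks too. Any vector count would mark a cell as positive, with a higher threshold if empty droplets or lymphocytes from exposed samples showed appreciable background. Finally, I would report the positive fraction for each donor and cell type.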